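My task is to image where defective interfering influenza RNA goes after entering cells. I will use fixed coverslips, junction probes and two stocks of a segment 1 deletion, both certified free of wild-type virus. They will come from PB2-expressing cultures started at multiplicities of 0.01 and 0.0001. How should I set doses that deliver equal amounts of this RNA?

Contaminating wild-type virus is the obvious worry, but the certification covers that. What concerns me more is that the stocks were grown under conditions that never demand the cargo I want. Counting vehicles then overstates delivery, since passing one requirement doesn't guarantee the next. Bacterial genes offer a reminder: a repeat can preserve the reading frame yet, for unknown reasons, leave the enzyme inactive.

A plaque titer would reassure me just as falsely, and I might interpret sparse spots as rapid RNA degradation.

The producer's PB2 frees particles from needing the deleted segment, so plaque and hemagglutination titers need not track it. Very low multiplicity can give normal titers with far less interfering RNA and over tenfold weaker suppression, probably because particles without the segment multiply. I will run replicate junction RT-qPCR on released particles, alongside segments 5 and 8, and dose by junction copies. If the 0.0001 stock has a clearly lower ratio, I will use only the 0.01 stock.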